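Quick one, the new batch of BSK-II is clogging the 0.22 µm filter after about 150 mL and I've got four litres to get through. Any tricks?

Prefilter it. The usual culprit is fine undissolved material from the BSA, neopeptone or yeastolate, and the amount varies between lots.

1. Stir gently for another hour or two at room temperature, avoiding foam, and check that the pH is about 7.6.
2. If your recipe includes gelatin, leave it out of the filtration, autoclave it separately and add it warm afterwards. If it is already in, warm the medium to 37°C, since cool gelatin blocks membranes quickly. Sterile rabbit serum can also go in afterwards.
3. Spin at about 5,000 to 10,000 × g for 20 minutes and decant carefully, or let it settle overnight in the cold if it has no gelatin.
4. Pass it through a glass-fibre prefilter, then a 0.45 µm membrane if it still looks hazy.
5. Finish through 0.22 µm PES, using 1 L units with the widest membrane you have and moderate vacuum. Pour the dregs last.

Try 500 mL first to see how many filters you need. If it still crawls, a capsule filter with a built-in prefilter on a peristaltic pump will handle four litres more easily. Don't settle for 0.45 µm as the final step, and test the batch against your old medium for growth, especially if the BSA lot has changed.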